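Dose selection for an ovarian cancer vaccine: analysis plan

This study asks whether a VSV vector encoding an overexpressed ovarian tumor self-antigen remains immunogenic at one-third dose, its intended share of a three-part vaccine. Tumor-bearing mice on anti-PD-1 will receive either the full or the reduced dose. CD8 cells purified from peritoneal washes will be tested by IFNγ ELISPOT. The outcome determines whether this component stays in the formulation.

The decision will rest on cells collected about 30 days after the final vaccination. Day 10 samples will be descriptive only, because self-antigen responses can grow while antiviral responses contract, and a reduced dose may read negative early yet positive late.

Each dose passes if its net spots per million, (stimulated − unstimulated) × 10^6 / CD8 cells plated, exceed those of irrelevant-antigen vector controls matched for date, total dose, and anti-PD-1. This timing is thinly supported and may differ in peritoneal cells, so borderline but increasing counts will prompt a later collection.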